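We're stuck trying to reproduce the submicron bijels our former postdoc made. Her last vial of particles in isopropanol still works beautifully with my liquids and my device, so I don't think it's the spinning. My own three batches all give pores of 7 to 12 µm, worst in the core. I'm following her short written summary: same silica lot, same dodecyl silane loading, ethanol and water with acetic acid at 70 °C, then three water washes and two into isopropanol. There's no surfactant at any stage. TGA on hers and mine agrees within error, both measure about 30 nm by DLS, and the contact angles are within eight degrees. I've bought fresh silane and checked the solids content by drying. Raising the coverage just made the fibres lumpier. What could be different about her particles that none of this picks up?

My best bet is particle charge, set by the last aqueous pH. Three water washes leave the dispersion near pH 3, and she may have neutralised hers. The charge carries into isopropanol and can refine pores roughly tenfold, though the mechanism is uncertain. TGA, DLS and contact angles barely register it.

At your original coverage, bring washed portions to pH 7 and 8 with 0.1 M NaOH before the isopropanol washes, and make fibres alongside an unadjusted control. Don't overshoot, as silica dissolves above pH 10. Compare electrophoretic mobility in isopropanol too; hers should be slightly more negative than your current batches. Ask her exactly how she washed them.

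If that fails, swap supernatants, keeping a redispersed control of hers. If performance follows the liquid, check these:

- Free hydrolysed silane could act as an accidental surfactant. Compare the supernatants' interfacial tensions, and wash less if hers is lower.
- Residual water could shift your composition. Compare by Karl Fischer and compensate.

If it follows the particles, suspect grafting uniformity or ageing, and try prehydrolysing the silane and adding it slowly.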